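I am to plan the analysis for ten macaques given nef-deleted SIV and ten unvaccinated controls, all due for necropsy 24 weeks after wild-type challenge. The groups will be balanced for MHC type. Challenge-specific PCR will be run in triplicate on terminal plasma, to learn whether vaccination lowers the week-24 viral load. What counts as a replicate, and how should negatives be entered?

Protective MHC alleles are the obvious worry, but the balancing deals with them.

I pause longer over the single reading taken months after the trigger. Whatever flares and subsides in between is lost, which misleads whenever the claim covers that interval. A PCR-negative vaccinee may have been infected and gained control, and to count infections I would need Nef-specific T cells and Nef staining.

But I am asked about the load at week 24. An animal that suppressed the virus and one that never had it are both truly below detection that week, so telling them apart would change no value.

I'll average the wells, treat each animal as one replicate, enter negatives as tied lowest values, and compare the groups by a rank test.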